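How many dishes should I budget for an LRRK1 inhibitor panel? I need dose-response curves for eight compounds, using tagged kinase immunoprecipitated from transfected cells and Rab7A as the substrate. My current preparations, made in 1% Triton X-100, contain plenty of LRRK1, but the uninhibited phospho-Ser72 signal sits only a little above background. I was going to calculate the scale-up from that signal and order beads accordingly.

That calculation would probably overestimate your needs, because Triton yields plenty of LRRK1 with little activity. Lyse in 0.3% CHAPS or 1% digitonin and omit Triton from the washes, which keeps activity nearer that of recombinant enzyme. The size of the gain is poorly established, so first compare matched lysates with a recombinant standard, calculating (phospho-Rab7A / total Rab7A) / LRRK1 signal. Budget from the better preparation. If you later test the compounds by blotting cellular phospho-Rab7A, Triton is fine and extracts about twice as much Rab7A as either alternative.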